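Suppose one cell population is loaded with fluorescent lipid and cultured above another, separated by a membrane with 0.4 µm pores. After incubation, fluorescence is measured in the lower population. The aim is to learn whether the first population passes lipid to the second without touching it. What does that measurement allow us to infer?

A recipient becomes detectably fluorescent only if label is released, crosses the membrane, arrives in sufficient quantity and is taken up. Darkness cannot identify which step failed, so it cannot establish a need for contact.

Unfiltered donor-conditioned medium removes the crossing step and is therefore the necessary next test. It can indeed label dormant colorectal cancer cells when neutrophils across an insert do not, though this qualitative mismatch may not generalize and its mechanism is unknown.

Changing formats also changes exposure. To isolate the membrane, split one batch, filter half through the same material at 0.4 µm, and match volumes and times. Unchanged signal points toward dose or timing.

Fluorescence can also arrive without lipid delivery. Test the final donor wash for carryover, and filtered and unfiltered probe-only medium for adsorption or aggregates. A loss confined to donor medium implies retained label, possibly on debris. Since later leakage escapes the wash control, check donor viability and confirm with isotope-labeled fatty acid.

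Accept contact-free transfer when those checks support it, and never reject it on the insert alone.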